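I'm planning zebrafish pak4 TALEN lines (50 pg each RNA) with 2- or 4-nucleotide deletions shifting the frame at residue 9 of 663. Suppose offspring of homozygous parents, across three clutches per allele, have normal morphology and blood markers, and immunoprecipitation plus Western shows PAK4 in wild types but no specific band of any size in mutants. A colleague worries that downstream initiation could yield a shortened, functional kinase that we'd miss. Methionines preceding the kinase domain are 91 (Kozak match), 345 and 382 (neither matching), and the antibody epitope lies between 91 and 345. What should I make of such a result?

I would read this as good evidence that both alleles are effectively null and that PAK4 is dispensable for the morphology and blood development you scored. A hidden, shortened kinase is an unlikely explanation.

Your colleague's idea is reasonable for such an early frameshift, because ribosomes can scan past the first start codon or reinitiate after a short reading frame. However, the likely place for them to start is methionine 91, which is the next available methionine and has a good Kozak context. That would give a protein of 573 residues, roughly 10 kDa smaller than wild type, containing your epitope. Your assay should detect it, and there is no such band.

Only products starting at 345 or 382 would escape the antibody. To make those, ribosomes would have to pass the favourable start at 91, scan roughly another 750 to 900 nucleotides past any out-of-frame AUGs, and then initiate in a poor context. It is hard to see that supplying useful amounts of kinase when the much easier product is undetectable. The blot cannot formally exclude a trace, but you have no positive reason to suspect one.

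Homozygous parents also remove maternally supplied wild-type RNA and protein as a source of rescue, and two alleles with three clutches each make the result consistent. You can report that maternal-zygotic pak4 mutants lack detectable PAK4 and develop normally by these measures.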